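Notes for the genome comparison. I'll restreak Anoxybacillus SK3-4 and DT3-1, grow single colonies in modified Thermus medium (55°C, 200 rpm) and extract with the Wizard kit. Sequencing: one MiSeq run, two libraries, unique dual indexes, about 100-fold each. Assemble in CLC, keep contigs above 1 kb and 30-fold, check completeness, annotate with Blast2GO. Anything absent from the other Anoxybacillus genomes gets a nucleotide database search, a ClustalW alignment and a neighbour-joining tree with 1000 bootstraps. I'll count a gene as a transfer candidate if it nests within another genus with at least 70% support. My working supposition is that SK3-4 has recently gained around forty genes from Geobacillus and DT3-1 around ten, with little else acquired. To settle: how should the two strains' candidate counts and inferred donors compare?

Recently acquired genes should still closely resemble their donor's copies, so most should nest within Geobacillus with good support. Short or highly conserved genes may miss the 70% threshold, and any shared with another Anoxybacillus will drop out at the first screen. Both strains get the same depth and filters, so these losses should be roughly proportional.

Could foreign DNA picked up during sequencing pass as transferred genes? It would have to assemble into contigs above 1 kb and 30-fold. With the host at 100-fold, a contaminant with a similar-sized genome would need to supply roughly a quarter of the library's reads. Carryover between runs is typically well below 1%, giving around onefold coverage at most. Unique dual indexes remove nearly all misassigned reads, and the only other library is an Anoxybacillus anyway. Starting from restreaked single colonies also makes a heavily mixed culture unlikely. Stray reads therefore fall far short of what could change either count.

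If my supposition is right, SK3-4 should yield about forty candidates and DT3-1 about ten, probably somewhat fewer in each. SK3-4 should have roughly four times as many, with Geobacillus the inferred donor for nearly all candidates in both strains.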